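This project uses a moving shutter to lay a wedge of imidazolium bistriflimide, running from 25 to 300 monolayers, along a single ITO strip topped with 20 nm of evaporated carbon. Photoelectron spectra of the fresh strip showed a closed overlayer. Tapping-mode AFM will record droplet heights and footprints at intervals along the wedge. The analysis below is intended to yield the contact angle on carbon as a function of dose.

Each position must pass a coating check after dosing, since the liquid can peel back carbon that was initially closed. Fitting the whole wedge could pass off exposed ITO as a dose effect. We will scan between droplets for steps near 20 nm and use high-magnification SEM to look for the oxide's grains. The curve for carbon will stop below the first damaged position, and later points will be labeled apparent angles on an altered surface. Failure is plausible by around 200 monolayers, but that loosely established figure cannot replace inspection.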